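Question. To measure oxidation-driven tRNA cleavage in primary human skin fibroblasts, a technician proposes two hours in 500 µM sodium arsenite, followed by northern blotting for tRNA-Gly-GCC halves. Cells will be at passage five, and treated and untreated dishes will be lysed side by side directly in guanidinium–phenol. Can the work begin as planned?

Model answer. Degradation during extraction is the familiar fear, but immediate denaturing lysis deals with it. The weakness is that nothing ties the response to the intended action of the treatment. An agent with many targets can give the expected result for an unintended reason.

In U2OS cells, arsenite liberates RNases from their inhibitor RNH1 and produces halves even with the antioxidant N-acetylcysteine (NAC) present. Fibroblasts may behave likewise, in which case their bands could be wrongly ascribed to oxidation.

Pilot menadione first. In U2OS cells, 100 µM for two hours gives strong cleavage that NAC abolishes. It combines RNase release with oxidative inhibition of the ligase RTCB, whereas arsenite provides only the former and peroxide only the latter. Evidence across laboratories is inconsistent, so titrate dose and time in fibroblasts, including vehicle, 5 mM NAC, and menadione plus NAC. Proceed once both NAC and a non-thiol antioxidant suppress the halves.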